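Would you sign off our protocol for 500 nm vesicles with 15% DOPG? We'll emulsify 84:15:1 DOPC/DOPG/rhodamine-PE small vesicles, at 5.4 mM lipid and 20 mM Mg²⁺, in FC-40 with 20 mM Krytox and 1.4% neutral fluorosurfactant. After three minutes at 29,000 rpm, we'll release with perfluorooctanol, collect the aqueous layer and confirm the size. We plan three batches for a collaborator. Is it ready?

Incomplete fusion is what most people would query, but your Krytox, magnesium and mixing speed suit that much lipid.

My concern is that you keep one layer and label it with the recipe for the whole tube. Wherever collection favours certain constituents, they make up too much of what is collected. Toxicologists meet a similar problem when fluid flushed from badly inflamed lungs contains surprisingly few immune cells, possibly because blocked regions don't release them.

Your aqueous layer is that fluid, and DOPC and dye are what fails to come out, perhaps remaining in the oil. All three batches could pass the size check and still reach your collaborator mislabelled.

Those two lipids are retained about a third as well as DOPG, so expect 33–40% DOPG and a more negative zeta potential. First compare a pilot with its starting mix by LC-MS, using internal standards. Divide your target fractions by the relative retentions and normalise, which should suggest about 5.5% DOPG. Treat that as an untested estimate, bracket it with 4%, 6% and 9%, and verify the composition of what you send.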